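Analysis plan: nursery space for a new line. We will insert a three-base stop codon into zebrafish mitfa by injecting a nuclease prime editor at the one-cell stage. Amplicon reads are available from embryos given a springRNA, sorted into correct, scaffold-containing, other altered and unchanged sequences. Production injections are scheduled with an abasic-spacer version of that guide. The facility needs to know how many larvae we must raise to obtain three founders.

The forecast will rest on yield, defined for each embryo as exact reads divided by all reads. The spacer guide will be assigned the same yield as the plain springRNA. Scaffold-containing reads will not be credited as future successes. Although the spacer suppresses them, the gain in exact insertions seen in cultured human cells has not been detected in embryos, so crediting them risks raising too few fish.

Before booking tanks, we will pilot a pegRNA with a homology template of about 13 nt between the scaffold and insert template. We expect it to multiply yield severalfold. About ten embryos per design will be sequenced individually, including the spacer design, since the evidence covers few loci and leaves room for a modest benefit. The highest-yielding guide will go into production.

Yield will set only a provisional cohort size, because germline transmission needs its own measurement. We will outcross the first adults and sequence their offspring. The revised number to raise will be three divided by the product of survival and founder fraction, plus a margin for chance.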